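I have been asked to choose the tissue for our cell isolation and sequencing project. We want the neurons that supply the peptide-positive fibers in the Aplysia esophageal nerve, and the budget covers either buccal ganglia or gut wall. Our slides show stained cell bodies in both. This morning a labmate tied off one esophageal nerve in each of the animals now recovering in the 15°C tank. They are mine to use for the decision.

I must leave these animals for a full three days before fixing. Transport rates would tempt me to look for a pileup tomorrow, but staining may be unchanged then and erratic the day after. What I need is the loss of peptide from disconnected axons, which probably follows their slow degeneration. An early guess could spend our budget on the wrong tissue.

I will fix each ganglion with both nerves attached, immunostain, and judge the length of each segment against the untied nerve. Looking only across the knot, I could mistake a normal segment for an enriched one.

If the ganglion side fades, I will choose gut wall. If the gut side fades, I will choose ganglia. Neither choice requires the other side to brighten. If nothing changes, I cannot choose yet. The timing is supported for only one peptide, so I will keep any spare animals longer.

Before ordering, I will confirm the source with biocytin backfills and peptide staining, using several preparations because small neurons fill poorly.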